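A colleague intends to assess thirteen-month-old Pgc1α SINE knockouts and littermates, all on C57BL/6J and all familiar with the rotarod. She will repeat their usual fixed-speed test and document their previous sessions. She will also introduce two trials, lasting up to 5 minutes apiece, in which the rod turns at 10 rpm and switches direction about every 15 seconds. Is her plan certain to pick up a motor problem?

Her plan fits the animals in which this is known to work. At that age, experienced knockouts are level with equally practised controls at all fixed speeds, but two trials on an unfamiliar reversing rod are enough to reveal their deficit. She should expect that split, although no test guarantees significance in every sample. It remains unsettled whether the task succeeds by being new or by being hard, so she should preserve both qualities by giving no reversal practice. The plan should proceed as written, with any fixed-speed null reported beside the training history.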